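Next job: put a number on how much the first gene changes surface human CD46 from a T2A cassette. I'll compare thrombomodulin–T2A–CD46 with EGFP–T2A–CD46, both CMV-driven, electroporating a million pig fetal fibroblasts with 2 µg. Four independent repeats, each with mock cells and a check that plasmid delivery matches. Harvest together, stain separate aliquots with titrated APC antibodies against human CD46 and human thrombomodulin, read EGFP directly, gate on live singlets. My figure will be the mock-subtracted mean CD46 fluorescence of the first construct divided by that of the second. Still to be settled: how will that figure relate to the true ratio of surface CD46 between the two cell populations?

With antibody at a saturating concentration, a live cell's APC signal is its background plus an amount proportional to the number of accessible CD46 molecules on its surface. The proportionality factor depends on antibody binding, the amount of APC per antibody and the detector settings. Subtracting the mock mean removes autofluorescence, nonspecific binding and any cross-reaction with pig cells. Dividing one corrected mean by the other then cancels the factor, provided it is the same for both constructs.

Could a difference in antibody affinity pass for an effect of the first gene? That would require different antibodies on the two sides of the ratio, or an epitope that differs between constructs. Here one antibody binds the same CD46 ectodomain in both. The proline that T2A leaves on the downstream protein goes with the signal peptide, so the mature protein should be identical too. Affinity would matter if I compared the thrombomodulin signal with the CD46 signal, but thrombomodulin is stained in a separate aliquot and never enters this calculation. EGFP contributes essentially nothing to the red-excited APC channel.

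Because I am averaging over all live singlets, untransfected cells dilute both means. With delivery matched, they do so equally, and harvesting together gives both constructs the same time to express.

My figure should therefore equal the true ratio of mean surface CD46 between the two populations, within experimental scatter, with no correction needed. A value of 0.5 would mean that the thrombomodulin construct gives about half as much surface CD46 as the EGFP construct. I'll calculate the ratio within each repeat from arithmetic means on the linear scale, then report the geometric mean of the four ratios with a confidence interval.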